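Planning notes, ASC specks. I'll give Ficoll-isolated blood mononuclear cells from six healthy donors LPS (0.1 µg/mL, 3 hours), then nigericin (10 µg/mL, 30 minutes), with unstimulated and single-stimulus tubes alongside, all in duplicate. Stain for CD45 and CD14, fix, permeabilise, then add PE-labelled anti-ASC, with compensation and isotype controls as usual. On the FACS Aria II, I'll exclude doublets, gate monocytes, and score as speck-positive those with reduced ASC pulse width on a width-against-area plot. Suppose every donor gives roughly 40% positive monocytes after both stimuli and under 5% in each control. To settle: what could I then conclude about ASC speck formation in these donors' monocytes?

Pulse width reports how ASC is distributed in a cell without actually imaging a speck, so could some other staining change fill the narrow gate? The pulse lasts as long as the fluorescent material takes to cross the laser. When ASC collapses from a cell-wide distribution into a focus about 1 µm across, the pulse shortens for a given area. A simple change in brightness would mainly move cells along the existing width-against-area trend, and doublets give wider pulses and are excluded anyway.

To mislead me, something else would have to concentrate the PE signal in over a third of monocytes, and only after both stimuli. Fixation and staining are shared by all tubes, and the single-stimulus tubes cover the separate effects of LPS and nigericin. The isotype control covers nonspecific antibody trapping. Priming followed by nigericin is also exactly the treatment expected to assemble NLRP3 inflammasomes within 30 minutes, so an unrelated change with the same pattern is implausible.

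I could therefore conclude that LPS followed by nigericin induces ASC specks in monocytes from all six donors, with roughly 40% of the analysed monocytes positive at this time point, against under 5% in controls. Neither stimulus alone gives a substantial response at these doses and times, consistent with two-step NLRP3 activation. I'll apply the same gate across each donor's tubes, average the duplicates, and report paired percentages with n = 6.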